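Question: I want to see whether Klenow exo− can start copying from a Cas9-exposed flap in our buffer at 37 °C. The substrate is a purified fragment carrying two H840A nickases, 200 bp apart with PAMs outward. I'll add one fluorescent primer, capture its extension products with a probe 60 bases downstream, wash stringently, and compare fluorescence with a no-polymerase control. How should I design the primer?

Best answer: Unused fluorescent primer might seem a source of background, but your capture and wash remove it. More interesting is the protein parked in the polymerase's path, since such obstacles can shorten a copy and remove sequence needed later. The far Cas9 apparently does so. That is why exponential amplification needs primers whose 3′ overhangs beyond the flap melt above 50 °C by themselves.

Your strands may well stop there too, but they will have passed the capture site long before, and no second primer has to bind them. Stopped and full-length strands each carry one label and count equally. Use an ordinary primer, complementary to protospacer positions 16 to 1 of the flap plus a few bases, and check its overall Tm.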